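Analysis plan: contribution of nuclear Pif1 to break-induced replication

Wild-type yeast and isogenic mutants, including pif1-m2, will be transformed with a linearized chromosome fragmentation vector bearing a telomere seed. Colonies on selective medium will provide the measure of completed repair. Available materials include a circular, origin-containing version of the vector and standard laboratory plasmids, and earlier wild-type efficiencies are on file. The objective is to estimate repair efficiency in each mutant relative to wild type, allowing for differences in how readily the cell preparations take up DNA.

Reference plasmid. Competence in every strain will be measured with one CEN/ARS plasmid that shares the vector's marker and lacks telomeric sequence. The circular fragmentation vector will not supply the denominator. Although it requires no repair, a seed-bearing circle can yield no transformants in pif1-m2. A zero count would make efficiency undefined, and a depressed count would bias it upward, possibly masking a defect.

Pilot. Because this behavior is documented for only one vector in S288C and its mechanism is untested, both circles will be piloted in each genotype. The pif1-m2 transformation with the seed-bearing circle will be plated whole and undiluted. Dilutions for other combinations will be set from the pilot, allowing for potentially higher yields from the seed-free plasmid.

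Data collection. Portions of each competent preparation will receive 100 ng of linear vector or 100 ng of reference plasmid. Counts and fractions plated will be recorded in at least three independent experiments, each including wild type.

Quality review. Raw control counts will be inspected by genotype before ratios are calculated. Failure of both circles will prompt checks of competence and selection. Failure of only the seed-bearing circle, confined to the mutant, will be treated as a suspected plasmid incompatibility that carries no information about repair. Attributing it to the seed will require testing the same backbone without the seed.

Calculation. Efficiency will be E = (L/a)/(C/b), where L and C are the linear-vector and reference counts, and a and b are their respective fractions plated. Each mutant's E will be divided by wild-type E from the same experiment, and the individual values will be reported with their mean and spread. Some residual repair in pif1-m2 is plausible, since some protein probably still reaches the nucleus.

Earlier data. Efficiencies normalized to another plasmid will be neither pooled nor directly compared with these results, because a better-transforming reference lowers all ratios.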